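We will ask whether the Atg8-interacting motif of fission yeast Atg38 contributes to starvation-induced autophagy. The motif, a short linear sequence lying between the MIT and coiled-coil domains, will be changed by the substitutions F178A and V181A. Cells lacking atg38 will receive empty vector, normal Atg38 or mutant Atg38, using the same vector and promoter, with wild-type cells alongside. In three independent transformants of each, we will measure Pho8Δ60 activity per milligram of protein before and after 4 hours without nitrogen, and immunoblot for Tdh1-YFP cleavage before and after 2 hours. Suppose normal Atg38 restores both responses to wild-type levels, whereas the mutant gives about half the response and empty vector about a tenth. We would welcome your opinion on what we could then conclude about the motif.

Both signals begin as cytosolic protein that must be enclosed in an autophagosome and delivered to the vacuole. There, Pho8Δ60 is proteolytically activated, while Tdh1-YFP is degraded to leave relatively resistant YFP. Undelivered reporter remains inactive or full length, so both assays measure completed delivery and processing.

One possible distortion lies in that final processing. Weak vacuolar proteolysis would lower both signals even with normal delivery, and Atg38 associates with the Vps34 kinase, which also supports vacuolar protein sorting. However, Atg38 belongs to the autophagy-specific complex, and two substitutions are unlikely to halve vacuolar processing. Background phosphatase activity and protein loss during starvation could also shift activity per milligram, but the unstarved samples and empty vector bound the background, and YFP cleavage does not share that denominator. Agreement between the assays at different times makes a reporter artefact unlikely.

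The other concern is that the substitutions might reduce the amount of Atg38 or disturb its assembly, since a common promoter does not guarantee equal protein. To explain the result, this would have to remove enough functional Atg38 to halve flux. That is possible, but unlikely for two alanines in a short linear motif outside the MIT and coiled-coil domains. These are the aromatic and aliphatic positions expected to occupy the two hydrophobic pockets of Atg8, so weakened binding is the simpler explanation. An Atg38 immunoblot would be a useful confirmation.

The supported conclusion is that the motif contributes to efficient starvation-induced bulk autophagy and is needed for full Atg38 function. Full rescue validates the expression system, while the mutant's response of one half, against one tenth without Atg38, shows that substantial function survives the substitutions. That remainder could reflect motif-independent roles or residual Atg8 binding. Attributing the defect specifically to lost Atg8 contact would be strengthened by a binding assay, and these measurements do not distinguish fewer autophagosomes from smaller ones.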